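To measure a membrane's stiffness, modellers simulate a patch and watch its two layers ripple together. A patch big enough for a simplified model can be too small for one that includes every atom, where the layers move in step only over longer distances.

Microbiologists face a similar surprise. On steel, swabbing recovers nearly as many bacteria as pressing growth gel onto the surface. On copper it recovers far fewer, probably because injured cells die during handling. Both rules of thumb carry a hidden property of the system that they came from.

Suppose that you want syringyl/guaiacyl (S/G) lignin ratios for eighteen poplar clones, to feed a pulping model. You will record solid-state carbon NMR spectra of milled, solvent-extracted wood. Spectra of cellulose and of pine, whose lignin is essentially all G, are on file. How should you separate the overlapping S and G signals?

Subtracting the pine is tempting, but it lets one kind of material define what is normal for another, which tends to pull answers toward the original. Pine is our simplified membrane or steel surface, and its hidden property is the shape of its G signal. It has a shoulder near 153 ppm, just where S appears, so subtraction probably removes real S and makes poplar look more like pine.

Subtraction can rank clones roughly correctly while halving their ratios and compressing the range. Instead, fit an S peak at 153 ppm and G peaks at 148.5 and 146.5 ppm. Settle positions, widths and shapes on one representative spectrum, then let only amplitudes vary between clones. Divide the S area by the summed G areas. Laboratories report mixed results, so check several clones by an independent method, such as solution HSQC NMR.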